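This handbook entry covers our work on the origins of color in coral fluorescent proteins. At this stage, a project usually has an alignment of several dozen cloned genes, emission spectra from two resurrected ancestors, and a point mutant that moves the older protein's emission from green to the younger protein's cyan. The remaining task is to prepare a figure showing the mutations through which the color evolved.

1. Search genomes and transcriptomes for all usable relatives, emphasizing each lineage's earliest branches and nearby outgroups. Spend most effort here, because a few independently cyan descendants can make their shared residue look ancestral.
2. Recompute the phylogeny, both ancestors and their differences. Drawing more ancestors from the old alignment would preserve its bias.
3. Plot each candidate on the tree, record its posterior probabilities at both nodes, and count gains. Carriers in separate nested groups, with noncarriers branching earlier, suggest repeated evolution.
4. Rerun with progressively larger subsets and look for stable placement. Evidence is too limited to prescribe a sequence count.
5. Seek intermediate residues where codons differ at multiple positions. Such distance raises doubt without settling it.
6. Record spectra for the new candidates and their combinations in the new older ancestor, then confirm the strongest in a second reconstruction. Effects can depend on background, although matching colors never establish timing.
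7. Label a mutation a likely cause only when its branch and spectral effect both hold. Otherwise, label it sufficient, with provisional timing, because a misdated mutation can still turn the protein cyan.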